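Even on ice, antibody from one plasma cell can wander into the tiny capture particle holding another, which then passes for a secretor. Washing afterward is useless. The fix I read about is a soluble blocker, added first and removed before the real measurement.

My other reading concerned a fungal regulatory protein fused to a fluorescent tag. The protein gets degraded while the tag keeps shining, so nuclei look well stocked as supplies fall. Both signals have come loose from what they supposedly count.

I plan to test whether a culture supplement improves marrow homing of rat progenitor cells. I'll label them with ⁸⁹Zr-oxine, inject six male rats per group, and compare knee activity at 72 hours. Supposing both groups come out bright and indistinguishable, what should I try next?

Zirconium would survive its cell like the fungal tag, then wander like the antibody, with bone capturing it. Going by mice, I'd suspect a shared background that exaggerates homing and could bury a real benefit. A free-isotope control couldn't remove that.

I'd repeat with deferoxamine, which in mice gets most released zirconium excreted and seems not to strip living cells. I'd pilot the mouse dose of 50 mg/kg intramuscularly, beginning 30 minutes before injection because deposited metal is hard to retrieve. Unlike the blocker, it must continue, three times daily until the scan, as cells keep dying. Untreated rats would provide the comparison: treatment should lower the background while true homing remains.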